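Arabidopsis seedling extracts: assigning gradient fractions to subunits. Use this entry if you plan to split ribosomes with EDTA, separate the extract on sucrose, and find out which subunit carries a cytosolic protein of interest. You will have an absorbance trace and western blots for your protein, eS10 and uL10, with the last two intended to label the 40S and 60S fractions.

Likely problem: a ribosomal protein can leave its subunit after EDTA, so its band may label the wrong tubes. In HeLa lysate given 30 mM EDTA, eS10 is undetectable in the 40S peak and runs with smaller complexes. Some uL10 also separates from the 60S, at least on columns. Whether plant ribosomes behave this way is not established, so test your extract.

What to do:

1. Run matched untreated and treated samples, and confirm that treatment removes the polysome and 80S peaks.
2. Save every fraction, including the top, and extract RNA and protein from each.
3. Find the subunits in each gradient by absorbance and by 18S and 25S rRNA, the plant counterpart of 28S. Do not copy native positions, since EDTA-dissociated subunits sediment more slowly.
4. Blot the entire gradient beside input. Check for intact rRNA and full-length proteins to distinguish release from degradation.

If your own protein moves to the top, subunit binding remains possible. Label the fractions from their rRNA, and retain only those antibody markers that track it.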